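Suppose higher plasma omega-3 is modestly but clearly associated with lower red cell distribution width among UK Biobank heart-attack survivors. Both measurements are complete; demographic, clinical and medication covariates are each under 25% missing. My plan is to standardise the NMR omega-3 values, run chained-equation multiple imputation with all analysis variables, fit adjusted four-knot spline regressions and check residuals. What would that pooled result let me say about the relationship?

Chained equations fill each missing covariate with several plausible values, drawn using the other variables, and pooling carries that uncertainty into your confidence intervals. Because omega-3 and red cell distribution width (RDW) both enter the imputation, their relationships with the covariates are retained.

Could the filled-in values manufacture the association? Neither main measurement is imputed, so any bias would have to come through imperfect adjustment. That would require a strong confounder to be badly mispredicted in the minority who lack it. With over three quarters of each covariate observed and all analysis variables included, this is unlikely to create a clear association.

Provided the residuals look reasonable, you can say that, among these heart-attack survivors, higher plasma omega-3 is associated with modestly lower RDW after adjustment for the measured demographic, clinical and medication factors. Show the pooled spline with its confidence band, and give the RDW difference between, say, the 25th and 75th omega-3 percentiles. Describe it as a cross-sectional association, and state the usual missing-at-random assumption in your methods.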